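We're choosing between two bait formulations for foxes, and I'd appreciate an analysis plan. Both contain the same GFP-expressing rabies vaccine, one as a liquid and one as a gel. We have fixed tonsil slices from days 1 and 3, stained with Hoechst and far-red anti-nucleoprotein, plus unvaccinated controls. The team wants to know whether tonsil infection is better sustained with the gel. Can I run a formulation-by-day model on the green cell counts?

Build the model on nucleoprotein (N) counts. GFP tracks N on day 1, but by day 3 cells can be packed with N and show no green. Your interaction term could therefore reflect how long the reporter stays visible, and you cannot assume that error cancels between baits.

1. Survey systematically sampled slices in far-red and take stacks of the foci you find there.
2. Fix a cytoplasmic N threshold from unvaccinated and secondary-only controls. Accept nucleated cells above it regardless of GFP, flagging signal confined to phagosomes.
3. Add GFP status afterward, and calculate the N-only fraction for each fox. Evidence on its size is scant, so inspect it by bait and day.
4. Model double-positive plus N-only counts against formulation, day and their interaction. Use foxes as replicates and log surveyed volume, including empty regions, as the offset.

An advantage seen only in green counts does not show that more infected cells remain. Also check serology before choosing a bait, because persistent N proves neither virus production nor protection, and negative slices do not establish vaccination failure.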